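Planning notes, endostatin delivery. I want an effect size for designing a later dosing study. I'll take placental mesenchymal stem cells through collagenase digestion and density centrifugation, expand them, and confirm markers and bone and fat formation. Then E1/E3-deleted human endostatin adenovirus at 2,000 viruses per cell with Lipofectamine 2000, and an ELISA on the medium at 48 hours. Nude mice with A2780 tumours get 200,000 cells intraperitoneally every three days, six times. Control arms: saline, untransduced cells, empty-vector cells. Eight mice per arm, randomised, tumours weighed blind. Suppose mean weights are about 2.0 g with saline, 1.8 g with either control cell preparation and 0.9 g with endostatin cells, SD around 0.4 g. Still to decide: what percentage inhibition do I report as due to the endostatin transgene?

I'll report 50% inhibition, calculated against empty-vector cells: (1.8 − 0.9)/1.8. The 95% confidence interval is roughly 30–65%.

That arm shares the cells, virus and Lipofectamine, so the comparison isolates the transgene. Using saline would give 55%, which describes the whole treatment.

Could such heavy transduction cost the cells their multipotency? Any such damage from the procedure would also affect the empty-vector cells, and those give the same tumour weight as untransduced cells. The cells' job here is to secrete endostatin, which the ELISA checks, so this doesn't alter the figure.

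For the dosing study, I'll work from a 0.9 g difference with an SD of 0.4 g, expecting smaller differences between doses.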